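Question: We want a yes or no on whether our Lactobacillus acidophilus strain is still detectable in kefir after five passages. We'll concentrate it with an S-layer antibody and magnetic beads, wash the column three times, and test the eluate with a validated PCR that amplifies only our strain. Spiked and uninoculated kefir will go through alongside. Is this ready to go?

Best answer: Any capture brings along things stuck to the catch, and that causes errors when their signal is credited to the target. In spectra of the pigment neuromelanin, for example, loosely bound impurities give peaks that pass for the pigment's own. Your beads may well collect other species adhering to L. acidophilus, and someone needing pure cells would release those with trypsin before the column.

But a passenger has to contribute signal to fool you, and your PCR amplifies only your strain. A band means it is present, whatever came with it. Run the capture as written, with no digestion, and read the result against your two controls.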